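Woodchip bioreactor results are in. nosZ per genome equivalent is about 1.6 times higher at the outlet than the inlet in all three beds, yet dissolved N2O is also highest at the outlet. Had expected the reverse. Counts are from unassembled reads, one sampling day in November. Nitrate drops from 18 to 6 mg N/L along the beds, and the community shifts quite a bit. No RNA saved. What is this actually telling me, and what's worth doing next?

Most likely, the outlet community has more capacity to reduce N2O, but production has outpaced consumption along the beds. Gene abundance reflects longer-term selection, while dissolved N2O accumulates as water travels. With 6 mg N/L of nitrate left, that is unsurprising, since net N2O consumption often begins only when nitrate is nearly exhausted. Cold water and limited available carbon could both contribute.

I'd work in this order:

- Profile nitrate, nitrite, N2O, oxygen, pH, temperature and dissolved organic carbon at four or five points per bed. Oxygen entry or pH below about 6.5 would suggest impaired N2O reduction, calling for steadier water levels or added alkalinity.
- Incubate outlet woodchips anoxically with N2O, comparing unamended bottles with added acetate, warming or buffering. The treatment that speeds consumption most points to the limitation.
- Split your existing nosZ reads into clades I and II, and compare them with nirK plus nirS. If nir rises as much, you may simply have more denitrifiers at the outlet. Before reporting greater capacity, check that the maturation gene nosD also rises, in similar lineages, since false short-read matches to one gene can shift with the community.
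- Slow one bed until outlet nitrate approaches 1 mg N/L. Falling N2O would support incomplete denitrification, but watch for sulphide and methane.

Also express the N2O-N increase as a fraction of the 12 mg N/L removed, since the dissolved yield may be small. Repeat in summer, freezing woodchips for RNA in case the chemistry leaves it unresolved.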